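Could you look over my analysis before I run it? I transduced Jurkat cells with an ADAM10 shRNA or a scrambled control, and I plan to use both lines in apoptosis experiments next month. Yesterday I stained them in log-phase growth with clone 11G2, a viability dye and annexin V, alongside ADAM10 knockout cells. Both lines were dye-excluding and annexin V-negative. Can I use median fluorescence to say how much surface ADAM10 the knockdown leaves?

Yes, the ordinary comparison of medians will do. Clone 11G2 becomes misleading when populations differ in exposed phosphatidylserine, as live and apoptotic cells do, probably because that lipid draws the epitope too close to the membrane for the antibody to bind. Both of your lines are annexin V-negative, so that concern does not apply to yesterday's files.

1. Gate single, dye-excluding, annexin V-negative cells in the same way for each line.
2. Confirm that the tubes had the same saturating antibody concentration and were acquired with the same settings.
3. Take the median 11G2 signal of the knockout cells as background.
4. Calculate the fraction remaining as (knockdown median − background) / (scrambled median − background).
5. Repeat with independent cultures, and report the mean and spread.

You can describe the result as relative surface ADAM10, with no need for a second antibody or a biochemical measurement. Revisit the choice of reagent only if next month's work involves comparing ADAM10 on dying cells with that on healthy ones.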